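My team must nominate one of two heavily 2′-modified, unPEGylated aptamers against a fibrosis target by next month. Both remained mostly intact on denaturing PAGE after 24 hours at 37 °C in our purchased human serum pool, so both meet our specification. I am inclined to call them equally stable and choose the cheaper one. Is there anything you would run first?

Yes, compare them in at least three separate human sera that have not been heat-inactivated. Mild serum can conceal a severalfold gap, while reactive serum can shorten half-lives more than tenfold and make both fail your specification.

Include unPEGylated pegaptanib oligonucleotide as a clinically validated standard, and sample at zero and from five minutes out to 24 hours. Within each serum, divide each candidate's half-life by the standard's. As a working guide, nominate one that at least ties the standard where degradation is fastest and lasts long enough in the remaining sera.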